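When is a second test worth less than it seems? In fruit flies, silencing a gene and cutting it in body cells can both leave adults immobile, although flies inheriting a deletion move normally. Many insults sicken a fly, so separate artifacts may look alike.

In resting cells, two stains for DNA damage can fade together while the DNA stays broken. Both report one signalling pathway, which possibly falters in certain mutants. In each case, the tests share a way of being wrong.

Exercise.

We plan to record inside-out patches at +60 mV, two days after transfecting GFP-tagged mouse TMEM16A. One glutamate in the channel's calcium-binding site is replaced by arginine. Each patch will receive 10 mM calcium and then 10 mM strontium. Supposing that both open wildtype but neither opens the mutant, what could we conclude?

Solution. Both tests need the same kind of recognition, and when that is damaged, two failures say little more than one. Calcium and strontium both favour oxygen ligands, so they probably depend on this glutamate as the stains depend on their pathway. An empty trace, like an immobile fly, also has many possible causes. We could not conclude that channels are absent or unable to open.

Choose the control activator least affected by the mutation, which potency on wildtype does not predict. In TMEM16A, cadmium is about 1,000-fold weaker than calcium on wildtype, yet opens single mutants that resist both other ions, without an introduced cysteine. Finish each recording with 10 mM CdCl₂ in chelator-free saline, checking washout and untransfected patches. Continued silence would be inconclusive, whereas a current would show working channels with impaired calcium activation.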